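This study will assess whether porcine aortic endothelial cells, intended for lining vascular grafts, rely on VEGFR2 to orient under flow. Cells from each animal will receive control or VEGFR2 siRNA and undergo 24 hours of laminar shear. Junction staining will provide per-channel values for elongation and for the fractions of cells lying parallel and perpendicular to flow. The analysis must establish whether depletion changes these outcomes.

A knockdown's effect on alignment can depend on the basal medium. In human umbilical vein cells, VEGFR2 loss impairs orientation and elongation in M199 regardless of supplements, yet impairs neither in EBM-2 with 2% serum, where shear nevertheless phosphorylates the receptor. This is unestablished in porcine cells, so we will use both media, matched for animal, serum and shear. Our primary contrast will be (knockdown − control in M199) − (knockdown − control in EBM-2). Tie-2 depletion, effective in both media in the human cells, will be the provisional positive control. A null result in one medium will not establish dispensability.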